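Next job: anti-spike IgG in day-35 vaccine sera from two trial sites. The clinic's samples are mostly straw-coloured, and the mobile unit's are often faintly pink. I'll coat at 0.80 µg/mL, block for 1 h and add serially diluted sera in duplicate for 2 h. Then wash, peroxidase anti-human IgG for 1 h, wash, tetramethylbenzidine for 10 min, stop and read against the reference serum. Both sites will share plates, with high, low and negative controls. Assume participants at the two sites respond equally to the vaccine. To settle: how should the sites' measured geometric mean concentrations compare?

The pink tint indicates mild haemolysis, and haemoglobin has peroxidase-like activity that can oxidise tetramethylbenzidine. Here, though, faint colour means only roughly 0.5–1 g/L, post-vaccination sera are typically diluted hundreds-fold or more, and two wash steps separate the serum from the substrate. Too little will remain on a blocked plate to add meaningful colour, and such traces will not hinder antibody binding. Mild haemolysis also leaves the IgG concentration essentially unchanged. Shared plates and a common reference put both sites on the same scale.

The geometric mean concentrations should therefore agree, with a ratio near 1 within sampling and assay variation. Run the pink sera with the rest as planned.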